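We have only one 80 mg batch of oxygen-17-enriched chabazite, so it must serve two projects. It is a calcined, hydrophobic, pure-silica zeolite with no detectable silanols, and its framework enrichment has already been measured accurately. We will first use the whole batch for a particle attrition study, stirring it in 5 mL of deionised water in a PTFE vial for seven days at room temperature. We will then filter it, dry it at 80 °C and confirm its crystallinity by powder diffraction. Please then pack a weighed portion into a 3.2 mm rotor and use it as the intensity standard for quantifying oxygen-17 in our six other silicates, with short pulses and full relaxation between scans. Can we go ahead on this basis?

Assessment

Using the chabazite as a standard requires its oxygen-17 content to be unchanged after a week in water. The 80 mg batch is 1.3 mmol of silica and holds about 2.7 mmol of oxygen. The 5 mL of water holds about 280 mmol, with only 0.04 per cent oxygen-17. This hundredfold excess means that any label exchanged out is effectively lost, and complete equilibration would remove about 99 per cent of the excess enrichment.

The question is then whether exchange is slow enough. Hydrophobicity keeps liquid water from filling the pores, but individual molecules still enter, and undetectable silanols are not necessarily absent. Attrition also breaks crystals, exposing fresh surfaces that hydroxylate. Siloxane bonds can open by hydrolysis and close again with a different oxygen in place, so a few reactive sites, turning over for seven days and during warm drying, could affect far more oxygen than their number suggests. The structure would be unchanged, and powder diffraction would not notice. If a tenth of the label were lost, all six silicates would be overestimated by about eleven per cent, with no inconsistency among them to expose the error.

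Dissolution matters much less. Even at a silica solubility of roughly 100 mg per litre, only 0.5 mg would be in solution, and the portion is weighed afterwards. Retained water or PTFE debris should add little mass to a dried hydrophobic powder. Short pulses and full relaxation deal with quadrupolar nutation and saturation, but cannot correct a wrong enrichment value.

The work should not proceed in this order. The extent of exchange in such a defect-poor zeolite is uncertain and could be small, but it is a real risk that the planned check cannot detect. Since NMR is non-destructive, run the standard and the six silicates first, while the measured enrichment still applies, then recover the powder from the rotor and use it for the attrition study.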